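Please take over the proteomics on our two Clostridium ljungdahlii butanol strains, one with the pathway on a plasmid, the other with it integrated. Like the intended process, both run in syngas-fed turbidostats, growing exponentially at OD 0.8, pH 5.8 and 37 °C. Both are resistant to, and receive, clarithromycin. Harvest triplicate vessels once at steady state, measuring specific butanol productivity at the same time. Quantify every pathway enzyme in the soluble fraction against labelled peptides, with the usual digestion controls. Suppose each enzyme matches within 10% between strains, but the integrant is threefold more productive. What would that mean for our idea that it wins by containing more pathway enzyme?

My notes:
Before interpreting a match, I need to know whether the harvest represents the cells doing the producing. In a clostridial batch culture, butanol accumulates across changing growth phases, and a single proteome can miss an earlier difference. Here both strains sit at steady state at the same OD, pH and temperature, and productivity is a rate measured at harvest. The intended process runs the same way, so a time course would add nothing relevant.

Plasmid loss comes to mind next, especially as clarithromycin is weaker in acidic medium. Continuous selection should limit it, although copy number could still vary between cells. But enzyme abundance and specific productivity are averaged over the same biomass. If empty cells were pulling down the plasmid culture's enzyme content, I would see that in the measurement. Uneven distribution at an equal mean could affect flux, but that is a different hypothesis from containing more. Both strains also get the drug, so exposure is matched.

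What about measuring only the soluble fraction? Aggregated enzyme is missed, but it is unlikely to make much butanol. The pathway enzymes are cytoplasmic, and even AdhE filaments, if present, should largely survive ordinary clarification. The integrant would need a large, active, pelleting pool while its soluble levels happened to match throughout, which seems far-fetched. Labelled peptides and digestion controls likewise leave little room for a severalfold error between identical proteins.

Could 10% itself be enough? Flux generally responds at most about proportionally when all pathway enzymes rise together, so that margin falls far short of threefold. Peptides don't report cofactor loading, acetyl-CoA supply or reducing power, any of which might differ on syngas, but those concern output per enzyme.

I would read the result as refuting our idea under process conditions, with high confidence. The integrant would be getting about three times the flux from essentially the same amount of soluble enzyme, for a reason this experiment doesn't identify. The harvest goes ahead as designed.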